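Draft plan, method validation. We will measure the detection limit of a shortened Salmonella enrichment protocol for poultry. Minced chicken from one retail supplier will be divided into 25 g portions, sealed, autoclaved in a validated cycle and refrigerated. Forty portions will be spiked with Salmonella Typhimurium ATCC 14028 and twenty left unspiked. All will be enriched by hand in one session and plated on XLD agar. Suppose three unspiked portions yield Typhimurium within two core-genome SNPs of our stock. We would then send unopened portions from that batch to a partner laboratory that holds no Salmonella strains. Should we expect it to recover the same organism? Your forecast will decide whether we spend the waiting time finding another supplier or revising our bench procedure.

Three positives among twenty blanks need a source, so start with whether anything in the purchased meat could reach your enrichment broth alive. Salmonella dies roughly tenfold every few minutes at 60 °C, and within seconds at 70 °C. A validated autoclave cycle on 25 g portions exceeds that by an enormous margin. Even a million cells per portion, sheltered by fat, would not plausibly survive, and a cold spot would have to amount to gross cycle failure.

Compare that with the opportunity at the bench. An overnight stock holds around a billion cells per millilitre, so a nanolitre droplet carries about a thousand. The forty spiked enrichments may approach similar densities, and they are handled alongside the blanks. Sterilized chicken has no competing flora, so one transferred cell could be enough. Gloves, pipettes or bag rims could easily produce three positives in a session.

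The sequence points the same way. Typhimurium does occur in poultry, and relatives of a reference strain can circulate, but an unrelated retail isolate would usually differ by dozens to hundreds of SNPs. Two or fewer is what you would expect from your own stock after a few passages. A supplier origin requires both that coincidence and survival of the autoclave. Misreading XLD colonies cannot explain a genome match.

The remaining route to a positive at the partner laboratory is contamination after sterilization, through a leaking seal or a dirty outer surface. That is much less likely than transfer between open vessels, and it would still originate in your laboratory.

I expect the partner to recover no matching Salmonella, and I would put the odds at better than twenty to one. Keep the supplier and spend the wait revising the bench procedure, physically separating spiking and positive cultures from uninoculated material. Disinfect the outside of the packs before shipping, and repeat the detection-limit run with interspersed blanks to confirm the fix.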